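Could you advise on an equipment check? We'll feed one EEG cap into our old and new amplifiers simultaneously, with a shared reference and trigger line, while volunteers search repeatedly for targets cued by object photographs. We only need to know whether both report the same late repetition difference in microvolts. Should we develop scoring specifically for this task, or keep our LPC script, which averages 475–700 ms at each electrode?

Practice effects between recordings would be most people's concern, but you are recording both at once.

What catches my eye is a score named after one component being applied to stimuli that may evoke another. With photographs, that window can contain a frontocentral negativity that weakens with repetition. Voltage then rises, and anyone calling it a late positive component wrongly infers growing effort.

That rise may well appear in your data. To mislead, however, it has to be translated into a claim about the mind, and you are asking only whether two instruments agree. Both receive the same signal, so they should return the same number whichever wave produces it.

Keep your script. Run it identically on both recordings, compute later presentations minus the first, and compare the amplifiers electrode by electrode against your usual tolerance.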